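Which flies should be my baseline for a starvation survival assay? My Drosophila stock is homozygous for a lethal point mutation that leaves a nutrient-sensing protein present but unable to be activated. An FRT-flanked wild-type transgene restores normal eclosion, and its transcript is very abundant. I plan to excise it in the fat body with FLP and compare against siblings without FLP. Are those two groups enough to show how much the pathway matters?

No. Your baseline should be siblings without FLP that carry the transgene and one endogenous wild-type allele. Normal eclosion shows that the rescue meets developmental needs, but starvation may demand much more. Plentiful transcript can produce little protein, and that protein has to work alongside the mutant version. Your unexcised homozygotes could be hypomorphs that die early, which would shrink the apparent effect of excision.

Cross to obtain homozygous and heterozygous carriers, each with and without FLP, and keep the four groups separate. On a fat body western, divide total protein signal for your target by that in flies lacking the transgene to get R. The functional fraction in homozygotes is roughly (R − 1)/R, provided the mutant protein level has not shifted. Be wary if it is under the heterozygote's nominal half.

Then run a small starvation trial for the whole intended duration, scoring pathway activation, tissue damage and deaths frequently. Time your tissue collections before the weakest group declines. Some transgenes do rescue completely, and I cannot predict yours. Accept the unexcised homozygotes as controls only if they match heterozygotes on all three readouts.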